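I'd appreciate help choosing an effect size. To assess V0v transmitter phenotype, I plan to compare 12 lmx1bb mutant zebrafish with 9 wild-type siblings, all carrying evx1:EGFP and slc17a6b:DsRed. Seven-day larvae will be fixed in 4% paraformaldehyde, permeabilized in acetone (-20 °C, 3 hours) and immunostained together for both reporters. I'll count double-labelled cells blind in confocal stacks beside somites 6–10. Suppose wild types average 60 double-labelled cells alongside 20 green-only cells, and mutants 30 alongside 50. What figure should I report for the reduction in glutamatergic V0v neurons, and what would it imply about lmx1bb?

Let's imagine we report a loss of glutamatergic identity and turn out to be wrong, despite shared staining and blind counting. One route would be that mutants simply have fewer EGFP-labelled cells to score. To explain a halving, that population would have to fall from 80 to about 40. But we have 60 plus 20 in wild types and 30 plus 50 in mutants, giving 80 in both. The 30 missing double-labelled cells are matched by 30 extra green-only cells, so that explanation fails.

Working back to the staining, could poor antibody penetration in seven-day larvae turn double-labelled cells into green-only ones? We would need to miss half the red cells specifically in mutants while still finding all the green ones. With siblings permeabilized and stained together, and equal green totals, that is unlikely.

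Further back is the reporter itself. DsRed is stable, so a cell that recently stopped transcribing slc17a6b can still score as positive. If mutants lose expression progressively, we might underestimate the loss somewhat, but that lag would not create the deficit. It just means we should state that we scored the phenotype by reporter expression.

So we report a 50% reduction in glutamatergic V0v neurons, from 60 to 30 cells beside somites 6–10. Alongside it, we give the fall in the double-labelled share from 75% to 37.5%, or 37.5 percentage points, and the unchanged total of 80. This implies that lmx1bb is needed for the glutamatergic phenotype in a substantial subset of V0v neurons, which remain present and EGFP-labelled in mutants. This single age doesn't tell us whether they failed to acquire the phenotype or to maintain it, and green-only cells need not have adopted another transmitter.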